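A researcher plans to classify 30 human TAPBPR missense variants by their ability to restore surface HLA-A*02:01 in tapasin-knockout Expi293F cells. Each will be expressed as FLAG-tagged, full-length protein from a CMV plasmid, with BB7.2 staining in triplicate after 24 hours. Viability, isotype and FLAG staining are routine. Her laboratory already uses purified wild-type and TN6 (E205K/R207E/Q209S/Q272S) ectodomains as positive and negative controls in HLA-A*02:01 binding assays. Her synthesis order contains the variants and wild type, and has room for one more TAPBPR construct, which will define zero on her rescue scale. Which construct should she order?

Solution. The zero should represent the BB7.2 signal of a transfected cell receiving no functional TAPBPR from its plasmid. Tapasin-knockout cells retain some surface HLA-A*02:01, and any endogenous TAPBPR remains, but these contributions are shared by every well and subtract out. What matters is that the reference construct contributes no rescue of its own.

TN6 is the convenient candidate because it is already the laboratory's negative control. That status, however, comes from a soluble ectodomain tested against folded HLA at chosen concentrations. In this screen, full-length protein will be driven by a strong promoter and confined to the same membrane as newly made, peptide-receptive HLA. High local concentration can make a weak interaction productive, and the four substitutions alter one patch of a broad interface, leaving the membrane-proximal contacts available. No detectable binding in vitro is therefore compatible with either a dead protein or a weakened one that still chaperones in cells.

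Residual activity would matter for classification. If TN6 gave half the wild-type rescue, a variant with half the normal activity would score zero, true nulls would fall below zero, and the usable range would be halved. FLAG, isotype and viability staining would all look normal. Such activity is only a risk, but nothing stated excludes it.

Empty vector or an early stop codon would avoid that risk, although neither gives a comparable FLAG-positive population for gating. A construct lacking the luminal domains can retain the tag and membrane anchor while removing the surfaces that chaperone HLA. It will impose less folding burden and may traffic differently, but over 24 hours those differences are less threatening than rescue by the baseline itself.

She should order an ectodomain-deleted TAPBPR, retaining the signal peptide, FLAG tag, a short spacer, transmembrane segment and cytoplasmic tail in the same CMV vector. It is very unlikely to rescue, and so defines zero more securely than TN6 can.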